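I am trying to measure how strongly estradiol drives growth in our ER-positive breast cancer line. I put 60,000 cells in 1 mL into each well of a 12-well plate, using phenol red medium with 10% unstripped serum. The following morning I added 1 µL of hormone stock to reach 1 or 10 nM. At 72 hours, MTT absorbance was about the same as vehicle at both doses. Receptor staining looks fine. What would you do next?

Readings like these often arise when plentiful cells spend days in one batch of medium. They seem to release factors that encourage growth while dampening the effect of estradiol. Your medium contains only about 7 pM estradiol, so do not conclude that the receptor is already full.

Drop to 10,000 cells per well. The next morning, take off all the seeding medium and immediately give 1 mL of warm medium premixed with 1 nM estradiol. Do the same at 24 and 48 hours, and handle solvent-matched controls identically. Discarding the old medium is the essential step, and repeated dosing, more hormone or a larger volume will not stand in for it.

Include unchanged wells and your original density in the first trial, with plates for reading at 48 and 72 hours. Compute (treated − blank)/(vehicle − blank) separately for each condition, then keep the one that sustains a response below confluence. Check that aspiration is not stripping cells, and verify MTT with counts. The evidence covers few lines, so this trial will establish how much yours gains.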